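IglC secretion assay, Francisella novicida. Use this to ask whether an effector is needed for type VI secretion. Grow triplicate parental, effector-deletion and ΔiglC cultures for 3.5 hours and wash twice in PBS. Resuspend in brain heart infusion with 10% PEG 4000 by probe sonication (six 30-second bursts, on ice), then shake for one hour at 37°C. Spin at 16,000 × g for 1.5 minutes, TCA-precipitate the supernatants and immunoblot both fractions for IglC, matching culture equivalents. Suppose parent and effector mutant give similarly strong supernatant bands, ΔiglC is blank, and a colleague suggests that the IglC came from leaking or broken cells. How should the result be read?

Follow a cell through your protocol. It leaves the washes intact and full of IglC, then meets three minutes of probe sonication, a standard way of breaking bacteria open. Ice limits heating but does not stop cavitation. Its contents spill into the very medium you will collect, with no further wash. Survivors may secrete during the next hour, but the spin leaves spilled and secreted IglC together, and TCA precipitates both.

PEG might add some osmotic leakage, but it mainly draws water out of cells and should be minor beside sonication. Because normally only a modest fraction of IglC is exported, even a few percent lysis could rival secretion, and you probably have much more. The blank ΔiglC lane shows only antibody specificity.

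Your colleague is very likely right. The similar bands mainly reflect similar IglC content and breakage, and would appear even if the mutant could not secrete, so they do not show that the effector is dispensable. Repeat with gentle pipetting in place of sonication, blot for a cytoplasmic marker such as RNA polymerase, and include a secretion-defective strain that still makes IglC, such as ΔpdpB. Compare parent and mutant once those supernatant controls are clean.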